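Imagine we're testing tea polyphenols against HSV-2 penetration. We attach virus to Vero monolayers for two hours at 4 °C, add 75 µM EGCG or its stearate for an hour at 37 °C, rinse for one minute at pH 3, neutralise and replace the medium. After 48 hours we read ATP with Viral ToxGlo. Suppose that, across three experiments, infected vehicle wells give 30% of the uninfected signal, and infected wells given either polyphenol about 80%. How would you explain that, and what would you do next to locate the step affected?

The luminescence reports ATP, so it mostly tells you how many metabolically active cells remain at 48 hours. If the polyphenols did nothing to infection, treated wells should stay near 30%. Reaching 80% means they prevented about 70% of the virus-induced loss, although that does not translate directly into a percentage of virions blocked.

Could toxicity or slowed growth distort this? Either would lower ATP, whereas you see a rise, so mild toxicity would more likely understate protection. To mimic rescue, the compounds would need to raise ATP or light output nearly threefold, two days after a one-hour exposure and washout. That is implausible, and compound-only wells would confirm it.

The more substantial question is when they act. Attachment was completed before treatment, and the acid rinse inactivates virus still outside, so the exposure covers penetration. However, bound virions are also exposed to the compounds, and damaging them would give the same result as blocking a cellular entry step. Some compound, particularly the stearate, may also stay in membranes and act later. Similar protection by both makes a stearate-specific reservoir unnecessary as an explanation, though ATP alone cannot exclude later action.

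I would read this as real antiviral protection after attachment, most likely because the polyphenols act on bound virions or their glycoproteins and prevent entry. Next, run a time-of-addition comparison using equal one-hour pulses: on cells before infection with washout, during cold attachment, at the temperature shift, and immediately after the acid rinse. An entry effect should largely disappear when treatment follows the rinse, while continued protection would indicate a later step or retained compound. Separately, incubate free virus with each compound, dilute well below the active concentration and titrate plaques to test direct inactivation. Confirm the timing with an early readout, such as capsid delivery to nuclei or immediate-early expression at about three hours.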